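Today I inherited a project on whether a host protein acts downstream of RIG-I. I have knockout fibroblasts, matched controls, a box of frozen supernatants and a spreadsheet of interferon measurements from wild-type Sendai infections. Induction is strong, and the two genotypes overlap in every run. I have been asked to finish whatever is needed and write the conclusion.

What would these numbers look like if the protein carried only part of the signal? With wild-type Sendai, they might look exactly the same. More repeats of that infection won't settle it, so my priority is to change the stimulus.

I'll request established strains defective in the C or V antagonist and test them alongside wild-type virus at one dose and time. I also want Newcastle disease virus as an unrelated trigger, and transfected in vitro-transcribed dsRNA to take viral proteins out altogether. Transfected long poly I:C will cover MDA5.

While I wait, I can assay the frozen samples for IL-6, since an NF-κB defect can coexist with healthy interferon. I'd confirm that by DNA binding. Normal IRF3 dimers wouldn't clear IRF7, so I need early and late non-α4 IFNα transcripts, plus secreted IFNα.

Any defect must disappear when I restore the protein and repeat the revealing stimulus. Leftover interferon would suggest a parallel route.

I may find nothing, as the evidence for masking is thin and concerns one adaptor. Until I've checked, my draft will leave the protein's role open.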